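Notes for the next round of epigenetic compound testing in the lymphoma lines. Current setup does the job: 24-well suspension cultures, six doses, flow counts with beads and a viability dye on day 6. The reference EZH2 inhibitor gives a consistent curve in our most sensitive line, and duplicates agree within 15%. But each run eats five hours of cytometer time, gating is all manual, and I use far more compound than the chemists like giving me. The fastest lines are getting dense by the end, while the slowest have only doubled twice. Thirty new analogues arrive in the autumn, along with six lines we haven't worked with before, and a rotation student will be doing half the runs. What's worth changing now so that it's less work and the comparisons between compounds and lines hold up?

The main change I'll make is moving to 96-well plates with a plate-based readout, validated before autumn. Using 150 µL instead of 1 mL cuts compound per well almost sevenfold, enough for nine threefold doses in duplicate with plenty saved. I'll fill the edges with PBS and match DMSO at 0.1%.

CellTiter-Glo would remove most of the cytometer time, but ATP also tracks cell size and metabolism, so I'll first compare it with bead counts in a fast and a slow line. If they disagree, I'll keep flow, using a plate loader and fixed gating templates. Either way, flow stays for confirming leads.

Unequal growth is the bigger threat to comparisons, because EZH2 inhibitors need several divisions to act and slow lines can look falsely resistant. I'll measure doubling times and seeding densities for every line, including the new six, then aim for at least four or five control doublings, allowing up to 14 days. Every three or four days, I'll split all wells of a line equally into fresh drug. Baseline counts and split factors will let me report growth rate corrected GR50 and GRmax.

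All thirty analogues can go through two sensitive lines and one insensitive line first, with only the best entering the full panel, in three independent runs. Every plate gets the reference inhibitor. The student and I will share one protocol, start with a side-by-side run and each test a mix of compounds, so operator differences can't pass for chemistry.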